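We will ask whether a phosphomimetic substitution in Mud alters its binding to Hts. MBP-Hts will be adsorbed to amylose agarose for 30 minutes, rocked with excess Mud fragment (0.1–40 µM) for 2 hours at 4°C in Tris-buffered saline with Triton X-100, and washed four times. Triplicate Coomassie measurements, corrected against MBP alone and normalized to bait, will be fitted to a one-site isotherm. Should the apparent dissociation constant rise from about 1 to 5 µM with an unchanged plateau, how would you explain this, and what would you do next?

Your Coomassie signal measures Mud remaining on the beads after washing, so it reflects both binding and retention. If there were no specific interaction, Mud sticking to resin or MBP would largely disappear in your subtraction, and you would not expect two saturating curves with the same plateau.

One concern is that two hours in the cold might not reach equilibrium. The slowest approach, at low Mud concentration, is set by the dissociation rate. Even with a sluggish association rate of 1,000 per molar per second, a 1 µM interaction would have a half-time of roughly 12 minutes, giving you about ten half-times. Binding would have to be exceptionally slow to create this shift.

The four washes could also strip a faster-dissociating mutant. However, losing a fixed fraction of each complex mainly lowers the plateau without moving the midpoint, so your unchanged plateau argues against differential loss as the explanation. Washing remains a reason to call the constants apparent.

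Finally, inactive mutant protein would shift the curve without changing the plateau. About 80% would have to be inactive relative to wild type, which is unlikely for a comparably soluble, intact preparation with one substitution.

I would read the result as roughly fivefold weaker binding, about 0.9 kcal/mol at 4°C, with unchanged binding capacity. The added negative charge most likely disturbs a contact with Hts or shifts Mud away from its binding conformation. Next, I would confirm the shift in solution by fluorescence anisotropy or calorimetry, and compare an alanine substitution and the genuinely phosphorylated fragment. That would distinguish added charge from loss of the original side chain and test whether phosphorylation really behaves like the mimic.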